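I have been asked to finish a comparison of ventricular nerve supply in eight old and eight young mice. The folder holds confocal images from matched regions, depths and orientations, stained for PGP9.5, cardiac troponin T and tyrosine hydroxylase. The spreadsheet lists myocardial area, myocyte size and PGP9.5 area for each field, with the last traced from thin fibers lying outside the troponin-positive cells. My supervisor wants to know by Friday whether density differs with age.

The routine move is to take PGP9.5 as a stand-in for nerves, and that fails whenever the measurement pools nerve and muscle. The protein is UCHL1, which cardiomyocytes make too. They seem to supply around three quarters of it in healthy mouse myocardium, though that rests on little evidence, all from young adults. A homogenate blot or whole-field intensity would therefore tell me little about innervation.

These areas, however, were traced from fibers outside troponin-positive cells. The muscle's protein never entered the numbers, so the problem does not arise, and PGP9.5 is a good marker for this job.

I will go ahead with the spreadsheet as it is. For each field I will divide fiber area by myocardial area, then average within each heart and divide by the mean of the young group. That gives eight values per age to compare. As usual, I will show the tyrosine hydroxylase staining alongside and report myocyte size, since larger cells spread fibers apart. Any difference can be reported as a difference in nerve fiber density.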